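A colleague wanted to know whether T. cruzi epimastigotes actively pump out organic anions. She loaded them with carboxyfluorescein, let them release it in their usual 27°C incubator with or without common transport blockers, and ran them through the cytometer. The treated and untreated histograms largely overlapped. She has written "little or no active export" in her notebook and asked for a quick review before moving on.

That conclusion should wait for a repeat at 37°C, with 27°C tubes alongside. A blocker becomes visible only when untreated cells lose enough dye to pull away from treated ones, and at growth temperature they probably lose it too slowly. A treatment that shifts under a fifth of cells there may shift a third to a half when warm.

She should load with 5 µM carboxyfluorescein diacetate for 30 minutes, wash, and allow 30 minutes of efflux, holding the assigned temperature in both periods. About 7.5 mM probenecid or 600 µM indomethacin should be present throughout, as lower doses can also look negative. A 200 µM MK-571 tube adds a more selective test. For energy dependence, she should pretreat for an hour with 40 mM azide in glucose-free PBS, keeping those cells and their controls in PBS.

The score is the percentage above the same-temperature control's 95th percentile, minus the control's own percentage. She should also check viability at 37°C and fluorescence just after loading. The benefit of warming is known from one strain, so the paired tubes matter.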